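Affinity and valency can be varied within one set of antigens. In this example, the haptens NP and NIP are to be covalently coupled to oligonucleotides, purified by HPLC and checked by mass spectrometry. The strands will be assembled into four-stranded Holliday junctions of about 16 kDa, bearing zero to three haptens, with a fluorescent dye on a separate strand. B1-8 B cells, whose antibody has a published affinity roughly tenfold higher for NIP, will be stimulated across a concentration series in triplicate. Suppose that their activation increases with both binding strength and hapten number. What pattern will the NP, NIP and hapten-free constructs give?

Let's draw two rows, NP and NIP, with zero to three haptens across the top. Before filling them in, we should ask whether the published affinities survive attachment to a charged scaffold. The linker and nearby phosphates could weaken binding, shifting the concentrations we need. However, both haptens sit at the same positions with the same coupling, and B1-8 normally recognises them attached to much larger carriers. To erase the ranking, the scaffold would have to penalise NIP roughly tenfold more than NP. That is unlikely, since their distinguishing feature is an iodine on the ring that enters the binding pocket. We can trust the order without assuming an exact tenfold ratio.

We therefore expect the hapten-free junction to stay at baseline, and activation to rise from one to two to three haptens in each row. At matched valency and subsaturating concentration, NIP should give the stronger response, with its curve shifted towards lower doses. Trivalent NIP will be the most potent, and monovalent NP the weakest, possibly undetectable. The NP–NIP gap may narrow at high valency or dose as avidity and saturation take over, while crossed comparisons, such as trivalent NP against bivalent NIP, need the measured curves.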